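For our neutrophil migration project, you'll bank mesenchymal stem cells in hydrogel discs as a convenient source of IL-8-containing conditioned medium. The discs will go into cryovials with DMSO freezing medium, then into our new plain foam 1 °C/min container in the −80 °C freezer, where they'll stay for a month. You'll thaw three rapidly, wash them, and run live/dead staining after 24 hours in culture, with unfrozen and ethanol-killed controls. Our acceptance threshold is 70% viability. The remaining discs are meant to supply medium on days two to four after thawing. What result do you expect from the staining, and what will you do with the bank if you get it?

The foam container should give a suitable cooling rate, and a month at −80 °C usually costs only modest viability. The gel slows DMSO entry, but a small molecule equilibrates through a millimetre-thick disc within minutes to tens of minutes. Staining at 24 hours will also catch much of the delayed apoptosis. I therefore expect mostly live unfrozen discs, uniformly dead ethanol controls, and thawed discs somewhat above 70%, though that is a guess without knowing the gel or its thickness.

What would a pass tell me about the medium? DMSO can suppress both IL-8 production and neutrophil responses, but it leaves the gel as readily as it enters. Washing and a medium change before collection should make carryover negligible. Freezing stress can alter secretion for days, however, and IL-8 is cationic, so a negatively charged gel could retain some of it. I can't infer its concentration from the live fraction.

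The gel also holds on to dead cells. In a thawed monolayer, these would mostly float off and be discarded, whereas a passing disc could carry up to 30% dead cells into days two to four. As they break down, they can release mitochondrial formyl peptides, which are small enough to escape the gel and are potent neutrophil attractants. The initial wash won't remove material released later, and neutrophils tend to follow formyl peptides in preference to IL-8. I could therefore get an acceptable stain, measurable IL-8 and vigorous migration, yet credit the wrong attractant.

If the staining passes, I'll keep the bank but hold it back from experiments until I've run one pilot comparing day-two-to-four medium from thawed and unfrozen discs. I'll measure IL-8 by ELISA and test migration with and without IL-8 neutralisation. If the thawed discs supply enough IL-8 without extra IL-8-independent migration, I'll use them. Otherwise, the risk of measuring a response to freezing injury is too high, and I'll collect from unfrozen cultures.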